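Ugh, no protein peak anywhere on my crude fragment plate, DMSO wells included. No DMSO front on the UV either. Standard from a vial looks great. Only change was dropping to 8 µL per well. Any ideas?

The needle is almost certainly not reaching the liquid. DMSO gives a large UV front whatever has happened to the protein, so its absence means that essentially nothing was injected. Your vial standard shows that the column and MS are fine, and 8 µL is only about a millimetre deep in a flat-bottomed 384-well plate, below many default needle heights.

To check, top up one DMSO well to your old volume with buffer, mix, spin and reinject. If the front returns, you have your answer, although the protein signal will be weaker from dilution. If that spectrum is usable, rescue the rest the same way, increasing the injection volume as needed. Unless they were quenched, the reactions will have had extra time to label.

Look at the wells first, too, because 8 µL can evaporate under a poor seal or cling to the walls. Spinning fixes the latter, but I'd remake any wells that have dried. If even a full well gives no front, put your standard in the plate and check the plate definition and seal piercing.

Next time, either incubate at 8 µL and dilute just before reading, or use a low-volume, conical-bottomed plate and lower the needle in small steps, with bottom sensing if available. A few wells of buffer containing DMSO will establish your minimum reliable volume without costing any protein.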